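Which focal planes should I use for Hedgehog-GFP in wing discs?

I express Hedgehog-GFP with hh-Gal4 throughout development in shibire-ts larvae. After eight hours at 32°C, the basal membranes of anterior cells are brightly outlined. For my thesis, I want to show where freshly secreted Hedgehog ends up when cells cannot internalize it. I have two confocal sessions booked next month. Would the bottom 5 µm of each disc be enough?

Most people would image basally, where the signal is brightest. But your discs held a gradient before the block, so those outlines may reflect redistributed old protein or a larger total dose. Hedgehog induced together with the block forms apically biased puncta, some also basolateral, without basal membrane buildup. Your planes would miss much of it.

Change the expression history first:

1. Add Gal80ts, and supply wild-type Dynamin and a fluorescent marker in producing cells.
2. Raise larvae at 18°C, then shift to 32°C for 8 to 24 hours, starting expression and the block together. Include uninduced, unblocked and constitutive controls.
3. Fix promptly, because room temperature may partly release the block.
4. Collect full-depth stacks at 0.5 µm spacing, including the lumen, and choose display planes from XZ views.
5. Set particle thresholds on uninduced discs, starting with a minimum volume of 0.03 µm³.

If continuous basal labelling persists, check unshifted larvae for leaky expression. The apical bias is qualitative, so confirm it in your stacks. It shows where protein collects without establishing its route.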